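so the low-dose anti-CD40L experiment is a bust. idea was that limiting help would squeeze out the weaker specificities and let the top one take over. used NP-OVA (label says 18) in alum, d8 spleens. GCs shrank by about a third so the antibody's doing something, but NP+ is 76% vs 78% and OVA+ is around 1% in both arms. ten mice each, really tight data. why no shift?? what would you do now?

My best bet is that the takeover had already happened in your controls. At 76% NP+ and 1% OVA+, there was almost no measurable competitor to squeeze out. Eighteen NPs per OVA gives NP-specific cells a big avidity advantage and modifies most of OVA's 20 lysines, possibly spoiling native epitopes too. Your hypothesis hasn't really been tested yet.

I'd lower the hapten density until both populations coexist, then repeat the blockade.

1. Check the OVA probe on GCs from mice given plain OVA. Dim probes miss low-affinity cells, so some of your double negatives could be OVA-specific. If staining is poor, use OVA tetramers in two colours. With saved sera, an ELISA on plain OVA is a quick first check, though d8 titres will be low.

2. Pilot lower ratios without antibody. Try roughly NP3, NP5 and NP9 alongside plain OVA and your current lot, with three or four mice each and the same protein dose and alum. Measure the ratios yourself, including the 18, using A430 at pH 8.5 and a protein assay.

3. Read at d8 and d14, since the balance changes with time. Pick one conjugate where OVA leads (likely near NP3) and one where NP leads (near NP9), with the weaker population clearly measurable in each, and reserve those lots.

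4. Repeat with both, using your current anti-CD40L dose against isotype. I'd start around d5 or d6 and read at d14, so that you're mainly testing competition within GCs and giving it time to act. Compare each mouse's ratio of the normally dominant to the weaker specificity, and report absolute numbers as well as percentages. If you're right, blockade should favour OVA with one conjugate and NP with the other. The same specificity gaining with both suggests an antigen-specific effect.

If no ratio gives a balance, titrate NP-OVA into an excess of plain OVA. That supplies native epitopes while both populations still draw on OVA-specific help.

If you froze cells, you may still get something from this experiment, because selection could have tightened within the NP response. Compare lambda usage and binding to low- versus high-valency NP probes, then sequence if there's a hint. Day 8 is early for W33L, so clonal diversity is the better readout.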